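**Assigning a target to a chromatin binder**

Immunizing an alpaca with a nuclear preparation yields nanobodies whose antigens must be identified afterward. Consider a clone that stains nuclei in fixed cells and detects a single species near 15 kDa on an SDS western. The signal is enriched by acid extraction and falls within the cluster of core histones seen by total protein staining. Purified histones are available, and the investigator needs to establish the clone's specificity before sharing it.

Denaturing a sample does not guarantee that its proteins remain separate during probing. H2A and H2B run close together and are thought to reassemble on the membrane once SDS is removed. A nanobody that requires their dimer can therefore produce one clean band. A panel with one histone per lane would be blank, inviting a needless search for a modification or variant.

The essential precaution is to test natural partners together on the same gel as their components. A suitable layout follows, with sample buffer in the remaining wells.

| Lanes | Contents, in order |
|---|---|
| 1–2 | Ladder, extract |
| 3–6 | H2A, H3, H2B, H4 (partners kept apart against spillover) |
| 8–10 | H2A with H2B, H3 with H4, all four |
| 13–15 | Ladder, extract, all four |

Preformed complexes are preferred, although equimolar mixtures will serve. Hold each histone constant across lanes, beginning around 0.5–1 µg and adjusting against the staining of an extract that gives signal. Reproduce the original electrophoresis and transfer to preserve any overlap. After checking transfer with Ponceau, divide the membrane through lane 13. The larger piece receives nanobody, and the smaller receives detection reagents alone.

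Signal from an isolated histone shows that it suffices. Signal from a pair, with neither component reactive, indicates partner dependence. When only the complete mixture reacts, omit its members one at a time.

Two assays provide confirmation. In an overlay, separately blotted partners are incubated with the soluble counterpart or buffer, washed and probed. Binding should require the counterpart. In an ELISA, individual histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes are coated in serial dilutions from about 10 µg/mL. An irrelevant nanobody measures background, and conventional antibodies show that negative subunits are present. Other targets take priority once assembled complexes fail too.

The evidence rests on one nanobody, so the prevalence of this behavior is unknown. Dependence may reflect either a shared surface or one subunit folded by its partner. Widely separated partners are unlikely to meet on a blot and require overlay or native assays.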